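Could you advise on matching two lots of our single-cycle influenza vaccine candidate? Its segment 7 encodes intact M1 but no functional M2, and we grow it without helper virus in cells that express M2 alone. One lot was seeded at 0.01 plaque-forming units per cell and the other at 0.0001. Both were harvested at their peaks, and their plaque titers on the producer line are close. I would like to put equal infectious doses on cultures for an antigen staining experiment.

Go ahead and match the lots by plaque titer.

Titers become misleading when the producer cell supplies everything that a defective segment would otherwise contribute. A segment 1 deletion in PB2-expressing cells is the usual example. Particles can then grow without that segment, and at very low multiplicity they probably accumulate while still being counted as plaques.

Your segment 7 still provides M1, and your cells provide only M2. Since M1 is needed to assemble progeny, a particle without segment 7 cannot establish a spreading lineage or form a plaque by itself. Every plaque therefore depends on the segment you care about, whichever inoculum you used.

Thaw one aliquot from each lot and titrate them side by side on the M2 line, with replicates, because plaque assays can vary by 40–50%. Calculate the inoculum volume as cell number times desired multiplicity, divided by the titer in plaque-forming units per milliliter. Bring both inocula to the same volume, include an uninfected control, and stain at the same time point. The different seeding calls for no extra segment assay.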